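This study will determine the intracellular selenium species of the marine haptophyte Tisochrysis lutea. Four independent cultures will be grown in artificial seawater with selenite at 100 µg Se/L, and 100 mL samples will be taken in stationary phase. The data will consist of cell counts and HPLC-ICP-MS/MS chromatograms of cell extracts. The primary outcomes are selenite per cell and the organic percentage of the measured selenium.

**Rationale.** Both outcomes depend chiefly on removing external selenite. An isotonic rinse clears medium but may leave the surface-bound fraction, raising the first outcome and lowering the second. Every wash will therefore contain phosphate, which is thought to compete for the same sites.

**Preparation.** The wash will consist of 25 mM sodium phosphate in 0.6 M NaCl with 2.4 mM NaHCO₃, at pH 7.5 and held on ice. Calcium and magnesium will be excluded to prevent precipitation. Cells will be sedimented at 5,700 × g for 20 minutes at 4 °C, because filter harvesting can carry over much more selenite. Pellets will undergo three cycles of resuspension in 5 mL tubes, centrifugation (3,800 × g, 10 minutes, 4 °C) and supernatant removal. Freezing in liquid nitrogen will follow immediately.

**Validation.** Before the main harvest, aliquots of a single pool will receive one, two or three cycles, with or without phosphate. Selenite and organic species will be quantified in the extracts and normalized to cell number, and the selenite peak will be checked by standard addition. A blank final saline supernatant will not count as evidence of success, because bound selenite need not be released into it.

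**Decision rules.** The preparation will be adopted if selenite approaches a plateau while organic species remain stable. A continuing decline in selenite alone will prompt a test of a fourth cycle. A decline in organic species will be treated as possible leakage or cell loss, and salinity or centrifugal force will be revised.

**Reporting.** The organic percentage will be calculated as 100 × organic selenium / (organic selenium + remaining selenite). That remainder will be termed putative, wash-resistant selenite, as neither its identity nor its location will have been proven.

**Limitations.** The approach rests on narrow evidence, and its phosphate level, temperature and spins may not be optimal. Because this alga is delicate, the wash will be matched to the medium's osmolality. Any extension to freshwater or calcified strains will need fresh validation, including whether to decalcify.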